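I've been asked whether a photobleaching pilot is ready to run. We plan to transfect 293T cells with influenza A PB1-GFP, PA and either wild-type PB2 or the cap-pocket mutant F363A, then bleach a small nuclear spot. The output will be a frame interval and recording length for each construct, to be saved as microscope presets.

A single substitution, labelled by the activity it's meant to remove, makes me pause. Such changes often break something else that depends on the same structure, and the whole effect gets blamed on the advertised loss.

F363A is such a case. It forms trimers but loses most of its RNA polymerase II association, probably one reason it moves about four times faster. F404A keeps that association and moves normally, though labs differ on whether it lacks cap-dependent activity. A claim about cap binding would need both partner binding and the intended defect verified.

But that error requires me to assign a cause, and I'm only choosing acquisition settings. A fast curve needs the same sampling whatever makes it fast, so the pilot can run as written. I'll bleach about 1.4 µm², start with frames every 0.4 seconds for 30 seconds, and set each preset to capture the rise and plateau.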